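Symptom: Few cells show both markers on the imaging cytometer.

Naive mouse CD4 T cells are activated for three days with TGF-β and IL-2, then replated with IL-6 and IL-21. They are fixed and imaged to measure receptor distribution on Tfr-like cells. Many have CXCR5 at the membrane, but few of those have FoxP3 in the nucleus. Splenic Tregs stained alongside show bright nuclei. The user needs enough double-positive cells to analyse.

Most people first try adding IL-2 to the second stage to rescue FoxP3. That works against CXCR5 and leaves the cause in place: IL-6 and IL-21 strip FoxP3 from Tregs induced in culture. Tolerance of these cytokines belongs to Tregs isolated from immunised mice. Switching to anti-IL-2 also costs FoxP3.

Drop the second stage, because TGF-β can turn on both markers while the cells supply a suitable amount of IL-2 themselves.

1. Prepare a flat-bottom 96-well plate with anti-CD3 and anti-CD28, each coated at 2 µg/mL.
2. Dispense 4×10⁴ fresh naive cells per well in 200 µL complete RPMI.
3. At that moment, add just TGF-β (5 ng/mL), anti-IFN-γ and anti-IL-4 (10 µg/mL each). These starting doses need titrating.
4. Harvest for imaging on day 3.5, expecting around 40% or more to show both signals.

If cells with FoxP3 alone dominate, look for late TGF-β or excess IL-2. If cells with CXCR5 alone dominate, suspect insufficient IL-2. Induced Tregs that have not yet received IL-6 and IL-21 can be replated with only TGF-β and the two blocking antibodies.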